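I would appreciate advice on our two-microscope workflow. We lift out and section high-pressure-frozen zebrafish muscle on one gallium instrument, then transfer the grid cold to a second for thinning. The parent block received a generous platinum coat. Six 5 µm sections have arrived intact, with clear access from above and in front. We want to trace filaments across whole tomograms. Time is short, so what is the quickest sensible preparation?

A rushed polish followed by coating would likely leave thickness streaks across the filaments you want to trace. The generous coat stayed on the outside of the block, so your sections have naked tops. Their unevenness probably transfers into the leading faces during polishing, and turning down the current does not adequately prevent it.

Spend your first deposition on those tops. In the second microscope, apply organometallic platinum for approximately 20 seconds with the grid normal to the injector. You can then polish quickly through this layer at 1 nA and 30 kV, with the grid normal to the beam and a cleaning cross-section about 4 µm deep. Once the faces look smooth, go to a milling angle of about 10° and coat them for approximately 60 seconds. Step down from 1 nA to 50 pA as you thin to 150–200 nm.

The gain has not been quantified, and outcomes vary among laboratories. Finish one section and view it by cryo-TEM before committing the others. Streaks that begin at breaks in the platinum mean the polishing or coating needs attention.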